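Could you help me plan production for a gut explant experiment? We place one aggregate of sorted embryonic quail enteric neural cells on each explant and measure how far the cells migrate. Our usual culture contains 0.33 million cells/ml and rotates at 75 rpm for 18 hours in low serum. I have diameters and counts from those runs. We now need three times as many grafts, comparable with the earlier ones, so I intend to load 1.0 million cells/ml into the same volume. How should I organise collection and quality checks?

Please set up three cultures at your usual density. In the single concentrated culture, I would expect more than triple the aggregates, each containing fewer cells. Your grafts would deliver a lower cell dose, which could alter migration distance. Although an outer layer of crest cells restrains aggregate growth, size is only roughly stable up to about 0.5 million cells/ml and tends to decrease thereafter. Crowded cells may start many clusters that later fuse poorly, though that explanation is untested.

1. Count once the sorted cells have recovered, and distribute them at 0.33 million cells/ml in your normal vessels and volume.

2. Retain 75 rpm, the 18-hour harvest and your existing gates. Aggregates go on enlarging into the second day, and NCAM-high fractions make bigger ones.

3. If a single culture still appeals, try both densities before committing explants. Only one laboratory's observations support the effect, and the gain in number is not well quantified.

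4. Forecast that culture's yield as usual count × 3 × (dense/usual fraction of cells incorporated) × (usual/dense mean cubed diameter), assuming equal packing. Even a 10% loss of diameter would mean about 27% fewer cells per graft and, at equal incorporation, about four times your usual yield.

5. Start imaging with 20× phase contrast, confirming that it resolves the smallest aggregates at the higher density. Plan at least 50 divided by the sparse culture's count per field as your number of fields.

6. Decide beforehand what qualifies as an aggregate, and log small or loose clusters separately. After five minutes of settling, swirl the bottom 20 µl in a non-adhesive dish and measure diameters. Obtain totals from a tiled image of the full sample.

7. Repeat with separate cell preparations. Should size fall while yield only triples, check for cell death and leftover single cells.

Finally, choose grafts within your earlier diameter range.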